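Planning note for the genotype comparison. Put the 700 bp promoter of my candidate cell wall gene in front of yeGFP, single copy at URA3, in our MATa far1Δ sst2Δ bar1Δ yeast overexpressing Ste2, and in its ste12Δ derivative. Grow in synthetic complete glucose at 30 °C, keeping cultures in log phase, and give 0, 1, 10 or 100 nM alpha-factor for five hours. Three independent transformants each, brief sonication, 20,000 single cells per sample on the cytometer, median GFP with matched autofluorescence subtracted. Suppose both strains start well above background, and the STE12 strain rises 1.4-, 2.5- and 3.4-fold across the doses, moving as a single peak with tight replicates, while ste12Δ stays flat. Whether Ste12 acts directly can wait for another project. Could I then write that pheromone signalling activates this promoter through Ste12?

The rise looks real. Matched subtraction handles autofluorescence, sonication and singlet counting handle clumps, and a single peak across independent transformants argues against a subpopulation or an odd integrant. But GFP per cell reflects both synthesis and dilution by division. This promoter is already active and yeGFP is stable, so cells that divide more slowly or grow larger will brighten without any activation.

A brief, weak stimulus would barely disturb growth but give GFP little time to appear. A long, strong one gives more signal but also changes the cells. Five hours is over three doublings at a typical 90 minutes, enough for altered division to contribute substantially to a 3.4-fold rise.

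Does far1Δ dispose of that? It removes the normal G1 arrest, which would reassure me under mild stimulation. However, it leaves signalling and pheromone-driven shape changes intact, and I have removed both Sst2 damping and Bar1 degradation. In such cells, 10 to 100 nM is a very strong, sustained input, so Far1-independent slowing or enlargement is a real risk. I would also expect transcription to be near saturation at low nanomolar doses in this background, yet most of my rise comes above 1 nM. Extra Ste2 could shift that curve, so this is only suggestive. Keeping cultures in log phase prevents nutrient depletion without ensuring equal division rates.

Nor does the flat ste12Δ result settle it, since losing Ste12 cripples the wider pheromone response and could remove the growth effects too. Both explanations predict a uniform, reproducible, Ste12-dependent shift.

I am confident that these data alone would support only a Ste12-dependent increase in fluorescence per cell. I will run a pheromone-insensitive constitutive promoter driving the same yeGFP at URA3 through the same strains and doses, and write that my promoter is activated only if its fold rise clearly exceeds that control's.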